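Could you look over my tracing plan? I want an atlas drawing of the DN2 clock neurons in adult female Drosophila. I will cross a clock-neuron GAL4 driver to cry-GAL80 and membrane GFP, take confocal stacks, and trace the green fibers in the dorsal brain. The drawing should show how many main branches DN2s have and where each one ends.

First establish whose fibers are green. With one clock driver, and possibly others, cry-GAL80 leaves CRY-positive s-LNvs and DN1as labeled beside DN2s, so your drawing could merge three cell types. Image about ten brains with GAL80 and ten without, keeping settings and a bright, non-stochastic reporter identical. Counterstain for PER and PDF, and count labeled cell bodies in every group the parent driver covers. If only DN2s remain, trace them. If others persist, however faintly, draw the branches as provisional, and publish only endpoints confirmed with an independent, narrower driver such as Clk9M-GAL4 with Pdf-GAL80.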